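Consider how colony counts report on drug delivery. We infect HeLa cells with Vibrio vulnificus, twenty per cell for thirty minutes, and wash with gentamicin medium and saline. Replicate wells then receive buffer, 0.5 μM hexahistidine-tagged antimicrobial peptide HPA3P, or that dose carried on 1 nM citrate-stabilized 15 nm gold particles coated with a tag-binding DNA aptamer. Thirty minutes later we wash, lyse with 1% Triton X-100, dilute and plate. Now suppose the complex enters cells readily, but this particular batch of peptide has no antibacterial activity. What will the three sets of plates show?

A colony count measures the bacteria that are still able to grow when we plate them. Gentamicin enters HeLa cells poorly over short periods, so the antibiotic and washes mainly deplete bacteria outside the cells. Triton then releases those that remain, and each viable bacterium or clump gives one colony. Delivery therefore registers only if what is delivered kills bacteria or slows their multiplication.

With an inactive peptide, we should ask whether the carrier could lower the count by itself. It would have to harm the bacteria directly, or damage the HeLa cells enough that we lost them in the final wash. A 1 nM suspension of 15 nm particles contains roughly 20 μg of gold per millilitre. Unlike silver, metallic gold releases essentially no toxic ions under these conditions, and DNA-coated gold is generally well tolerated by cells at this level. The aptamer is selected to bind the tag and has no expected antibacterial action. Thirty minutes of this exposure is very unlikely to produce appreciable killing or detachment. Any cell damage from Vibrio itself, and any bacterial loss during lysis, will be shared by all three groups.

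We therefore expect about the same number of colonies on all three sets of plates, within the ordinary scatter between replicate wells. Buffer gives us the untreated bacterial load. Free peptide matches it because the peptide is inactive, and the complex matches it because carrying more inactive peptide into cells kills nothing extra.

From these plates alone, we could not distinguish successful delivery of inactive cargo from failed delivery of active cargo. To separate them, we would test the peptide batch directly against the bacteria in broth and follow uptake with a labelled peptide. Here we would find good uptake and no antibacterial activity.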